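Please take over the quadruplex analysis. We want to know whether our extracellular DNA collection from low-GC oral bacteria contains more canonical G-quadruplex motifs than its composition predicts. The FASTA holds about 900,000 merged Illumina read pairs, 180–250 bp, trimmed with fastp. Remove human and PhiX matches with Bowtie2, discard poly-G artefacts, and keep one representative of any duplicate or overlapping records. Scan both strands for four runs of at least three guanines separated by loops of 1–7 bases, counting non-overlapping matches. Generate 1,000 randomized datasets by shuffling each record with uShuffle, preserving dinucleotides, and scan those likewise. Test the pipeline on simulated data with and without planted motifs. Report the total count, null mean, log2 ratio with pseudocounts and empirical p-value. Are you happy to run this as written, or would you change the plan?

Quadruplex pattern searches are most familiar from long, relatively G-rich sequences, where matches are plentiful and sequence ends hardly matter. Short, low-GC reads might instead give too few matches for a useful comparison. This collection holds roughly 190 million bases before filtering. At 35 to 40% GC, a rough calculation assuming independent bases predicts several tens to a few hundred matches across both strands. Removing overlaps will lower that, so subtle enrichment could be missed, but the pooled count should remain informative. Nearly every record will score zero, which would defeat per-read ratios but does not harm a dataset total.

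Read ends will truncate some motifs. A typical match of about 25 bases loses roughly a tenth of its possible positions, but shuffled records have identical lengths and suffer much the same loss. Shuffling within each record also preserves compositional differences among species. A real motif does donate its GG steps to its own shuffles, which may make the null somewhat conservative, but that follows from conditioning on local composition, and the planted-motif simulations will reveal the resulting sensitivity.

Unlike an assembled genome, reads can represent one locus many times, and shuffling those copies independently would understate the null variance. Keeping one representative of duplicate or overlapping records addresses this. Human DNA and poly-G artefacts could each swamp a small bacterial count, and both are removed beforehand. Artefactual tails are long, nearly uninterrupted runs, so discarding them should spare most real motifs.

Bacterial DNA is also mostly coding, and dinucleotide shuffling does not preserve codons or longer-range avoidance of guanine runs. This would complicate a claim about selection or folding, but the question asks only whether motifs exceed what composition predicts.

The analysis can be run as written. Confidence is fairly high that it answers the stated question, with the main residual risk being limited power for a small excess, which the reported null mean will make apparent.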